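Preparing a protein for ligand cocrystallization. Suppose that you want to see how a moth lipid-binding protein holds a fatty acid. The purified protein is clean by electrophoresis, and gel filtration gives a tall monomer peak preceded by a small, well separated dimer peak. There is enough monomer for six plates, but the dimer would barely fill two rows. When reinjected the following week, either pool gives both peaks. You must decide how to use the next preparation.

Although each pool regenerates the other, the two are different samples when they leave the column. Peaks resolve only when exchange is slower than the separation. One species may crystallize alone, then lose that ability during refrigeration, so merging them discards a useful distinction.

Slow exchange also means that the first trace may understate the available dimer, which can overtake the monomer within days. The order of work is therefore to age, then separate, then screen at once.

Refrigerate a third to a half of the preparation at several mg/mL, and fractionate and screen the rest. Inject equal samples of the stored portion daily for three days or more, dividing the dimer area by the sum of both peak areas. Once this value steadies, run the preparative column with plates waiting. Cut the wait short if aggregates grow or recovery declines.

Leave out the valley, concentrate each pool to the same mg/mL, add ligand, and set identical screens. Flash-freeze the surplus promptly and check a thawed aliquot on the column. The evidence for this practice is slender, so let your own time course and plates decide the timing and species.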